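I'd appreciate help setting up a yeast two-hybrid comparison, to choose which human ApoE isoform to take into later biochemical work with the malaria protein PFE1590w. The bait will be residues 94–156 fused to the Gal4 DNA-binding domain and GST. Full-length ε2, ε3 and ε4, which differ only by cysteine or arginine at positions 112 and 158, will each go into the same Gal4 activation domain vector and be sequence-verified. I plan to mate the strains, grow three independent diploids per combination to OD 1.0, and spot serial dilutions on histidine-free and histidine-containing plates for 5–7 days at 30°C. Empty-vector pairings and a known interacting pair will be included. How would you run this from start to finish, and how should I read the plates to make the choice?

Growth reports binding only if the three preys are comparably available, so unequal accumulation deserves consideration. However, they share a vector, promoter and fusion junction, and differ by only one or two residues. These substitutions affect folding stability somewhat, and might plausibly shift abundance by roughly twofold. That could reverse a close ranking, but is unlikely to explain growth versus no growth across several tenfold dilutions. An immunoblot against the activation domain is a sufficient check.

The other concern is that 5–7 days lets leaky HIS3 expression show and weaker interactors catch up. The empty-vector pairings reveal the former, while the dilution series and earlier photographs handle the latter.

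To run it, clone all three isoforms with identical boundaries, preferably as the mature 299-residue protein. Transform bait and preys into opposite mating types, mate overnight on YPD, and select diploids without leucine and tryptophan, assuming the usual markers. Include bait with empty prey vector, each prey with the Gal4–GST vector lacking the parasite insert, and the known pair. Grow three diploids per combination to OD 1.0 under plasmid selection, wash in water, and spot 5 µl of five tenfold dilutions on both media, keeping all isoforms on the same plate. If bait alone grows without histidine, use the lowest 3-aminotriazole concentration that stops it. Photograph daily from day 3 through day 7.

Read the plates once the known pair grows, the negatives remain blank, and growth with histidine is even. Choose the isoform that grows to the highest dilution without histidine in all three diploids, treating a consistent lead of one tenfold step or more as meaningful. If two tie, take both forward, or use ε3, the commonest allele, if it is one of them. The design is sound for making this choice, with actual affinities left to the biochemistry.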